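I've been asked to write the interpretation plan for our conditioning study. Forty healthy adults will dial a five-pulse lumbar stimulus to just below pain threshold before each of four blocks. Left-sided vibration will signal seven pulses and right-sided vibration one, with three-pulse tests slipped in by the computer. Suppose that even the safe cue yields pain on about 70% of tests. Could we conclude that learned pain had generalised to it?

That conclusion needs the test train to be mostly painless without any learning. Our only grounds for believing so come from a different experience, in which the person operates the stimulus and knows what is coming. Levels chosen that way probably feel milder than they will once someone else takes over. Repeated pain between tests might also raise sensitivity, and I can't tell which influence matters more.

For us, the dial is the mild setting and the computer's sequence is the harsher one. Both cues would be pushed upward, and I would be crediting generalisation with something that calibration could produce unaided. An overshoot of a few rating points is enough to flip many yes-or-no answers.

So I couldn't conclude it. Self-set currents can be painful on around three quarters of test trials, even with a subthreshold target and three pulses in place of five. Four calibrations won't rescue us, since each repeats the mismatch, and ratings can rise along with the current.

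I'll define conditioning as the within-person difference between cues, keeping their test trains identical and counterbalancing which side signals pain. I'll add a neutral vibration to calibration, set the target at −5 on the −50 to +50 scale, and pilot the full sequence for an average near 50% painful. If it runs high, I'll try two pulses, an untested correction, and pilot again.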